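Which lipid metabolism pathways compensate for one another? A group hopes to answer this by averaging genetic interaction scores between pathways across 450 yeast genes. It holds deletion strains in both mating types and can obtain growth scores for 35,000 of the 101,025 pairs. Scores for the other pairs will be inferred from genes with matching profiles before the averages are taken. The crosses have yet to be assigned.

Averages built on randomly scattered crosses could blur real compensation, because most scores would be borrowed from unreliably chosen neighbors.

To see why, note that comparing genes A and B through partner C requires two crosses, A–C and B–C. At coverage f, both exist with probability f². With N = 450 and f just under 0.35, this leaves Nf² ≈ 54 comparisons.

Now suppose all genes are tested against the same m partners. That takes m(N − m) crosses with outsiders and m(m − 1)/2 among the partners themselves. Equating the sum to roughly fN²/2 gives m ≈ N(1 − √(1 − f)), or 86 comparisons for the same expense.

The group should therefore choose 84 genes at random and complete their profiles, which takes 34,230 crosses and leaves 770 for random pairs among the outsiders.

Greater overlap is a plausible but unproven reason why such panels can win once half the map is missing, and reports conflict. Before averaging by pathway, check predictions against those 770 scores, having withheld them from every stage of imputation.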